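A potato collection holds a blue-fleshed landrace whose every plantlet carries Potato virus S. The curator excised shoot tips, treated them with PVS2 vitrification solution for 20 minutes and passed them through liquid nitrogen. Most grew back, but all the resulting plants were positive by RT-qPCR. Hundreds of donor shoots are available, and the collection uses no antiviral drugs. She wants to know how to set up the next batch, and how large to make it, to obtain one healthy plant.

Lengthen the PVS2 exposure until only about 3–5% of frozen tips regrow. The reason follows from how a clean plant arises.

A shoot grows from the cells that survive freezing, so it is clean only if those cells lack virus. With regrowth fraction r and clean fraction c among regenerants, the yield per tip is y = r × c. Virus S reaches close to the meristem, and conditions that maximize r probably protect infected cells too. With c near zero, y is also near zero.

Sacrificing r therefore pays, provided that c rises. Short exposure and moderate overexposure lower r without that benefit, and long exposure without freezing also leaves the virus. Extreme exposure and freezing may together kill the last infected cells, although this mechanism is unproven. The procedure follows:

1. Preculture 1 mm apical tips in 0.3 M sucrose for 24 hours and 0.7 M for 16 hours.
2. Pilot 120, 135 and 150 minutes of PVS2 at 22°C, since r can collapse within 15 minutes.
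3. Freeze on foil in liquid nitrogen for an hour. Thaw in 1.2 M sucrose prewarmed to 40°C, then leave for 20 minutes at room temperature.
4. Hold overnight on 0.6 M sucrose and move to recovery medium, with a week of darkness.
5. Choose the time giving a few percent organized shoots. Merely surviving tissue does not count toward r.
6. Size the batch. All n tips fail with probability (1−y)^n, so 95% success requires n = ln(0.05)/ln(1−y). Assuming r = 0.04 and c = 0.4 gives about 190 tips. Use more, because both inputs are uncertain.
7. Test all regenerants by RT-qPCR at three months, and retest negatives after three greenhouse months.

The time and regrowth target rest on little evidence, so these tests must confirm them for this landrace.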